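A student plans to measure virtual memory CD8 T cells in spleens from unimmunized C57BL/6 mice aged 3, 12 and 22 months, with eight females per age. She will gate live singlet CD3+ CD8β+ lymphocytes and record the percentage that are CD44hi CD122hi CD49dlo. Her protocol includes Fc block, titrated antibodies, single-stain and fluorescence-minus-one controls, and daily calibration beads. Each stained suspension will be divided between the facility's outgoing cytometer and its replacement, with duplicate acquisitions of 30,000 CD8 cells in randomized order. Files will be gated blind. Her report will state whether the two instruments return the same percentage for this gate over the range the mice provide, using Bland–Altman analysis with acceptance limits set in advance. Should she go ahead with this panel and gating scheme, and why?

The claim being tested is that two cytometers give the same percentage from the same stained suspension. Each possible problem should therefore be judged by whether it could create a false disagreement or conceal a real one.

Consider the identity of the cells. Conventional memory cells also express CD44 and CD122, but low CD49d is the usual way to separate virtual memory cells from them. Old mice may carry expanded clones, and surface markers cannot prove that a cell never met antigen. Those cells go into both instruments, however, and the report makes no claim about their history. Gating on CD3 and CD8β also keeps out NK cells and CD8αα cells that could otherwise contribute CD122 signal.

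The fluorescence deserves a closer look. CD122 is fairly dim and the CD49d boundary is not sharp, so spillover or autofluorescence in aged cells could move events across the gate. Single stains and fluorescence-minus-one controls address these effects, while Fc block and titration limit nonspecific binding. If one instrument still resolves the boundary differently, that is exactly what she wants to discover. Changes while tubes wait could imitate an instrument difference, but randomized order prevents them from consistently favoring either machine. Beads track daily drift, and blind gating keeps her expectations out of the result.

The numbers are also adequate. With 30,000 CD8 cells and a true frequency of 20 percent, counting error is about 0.23 percentage points, and the duplicates show how well each instrument agrees with itself. Twenty-four mice provide 24 independent comparisons, enough for a moderately precise estimate of the limits of agreement. Because virtual memory frequency is expected to rise with age, the three groups should supply a useful range. Bland–Altman analysis can then reveal an offset, or a difference that grows with frequency, which a high correlation would miss.

She should go ahead as planned. The panel suits the population, and we can be confident that the design tests the agreement she intends to report.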